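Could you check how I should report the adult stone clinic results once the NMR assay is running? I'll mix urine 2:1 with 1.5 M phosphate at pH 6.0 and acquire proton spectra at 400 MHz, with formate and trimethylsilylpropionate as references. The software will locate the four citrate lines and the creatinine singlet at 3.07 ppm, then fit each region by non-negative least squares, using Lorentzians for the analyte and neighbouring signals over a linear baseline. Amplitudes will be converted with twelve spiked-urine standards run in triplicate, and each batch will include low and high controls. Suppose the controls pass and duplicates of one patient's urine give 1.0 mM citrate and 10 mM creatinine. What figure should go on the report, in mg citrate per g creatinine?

The molar ratio is 1.0 divided by 10, or 0.10 mol citrate per mol creatinine. The buffer dilution affects both equally and cancels, while your spiked-urine calibration already accounts for the different numbers of protons.

The one interference I would consider is creatine, whose methyl singlet lies close to creatinine's. At pH 6.0 they are separated by roughly 0.03 ppm, or 12 Hz at 400 MHz, which is well above a normal linewidth, and your fit includes neighbouring signals. Adult urine also usually contains much less creatine than creatinine. Shifting this result by 10% would require about 1 mM to be misassigned, which is unlikely here.

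For the mass conversion, citrate is conventionally expressed as anhydrous citric acid, 192.12 g/mol, and creatinine is 113.12 g/mol. Your sample therefore contains 192 mg/l citrate and 1.131 g/l creatinine. Using the citrate anion's mass would lower the answer by less than 2%.

Report 170 mg citrate per g creatinine, equivalent to 0.10 mol/mol, noting that citrate is expressed as citric acid.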